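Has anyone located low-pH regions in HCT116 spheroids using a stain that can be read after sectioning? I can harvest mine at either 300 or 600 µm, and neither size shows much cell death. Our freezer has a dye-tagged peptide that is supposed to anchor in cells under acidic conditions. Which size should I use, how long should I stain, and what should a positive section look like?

Use the 600 µm ones, since spheroids generally need to be about 500 µm or larger to acidify enough. Check that your stock is pH-low insertion peptide (pHLIP) variant 3, then apply it to living, intact spheroids at 2 µM for 24 hours. Give sister wells K-pHLIP, which cannot undergo acid-driven insertion. Wash, fix with 4% paraformaldehyde, and collect 5 µm equatorial cryosections. Graph intensity minus background at 20 µm intervals from the surface.

A positive section should resemble a bullseye. The outermost 50 µm glows moderately with either peptide, suggesting surface sticking. A darker band follows at approximately 50-100 µm. Inside it lies a much brighter center, labeled only by active pHLIP, and that is your acidic region.

You might expect the center to be faintest because it is hardest to reach. However, inserted peptide seems to be held there, so even modest insertion adds up over a day.

Support is limited to one colorectal line, and brief staining may behave differently. If your center stays dark, try other durations and diameters before ruling out acidity.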